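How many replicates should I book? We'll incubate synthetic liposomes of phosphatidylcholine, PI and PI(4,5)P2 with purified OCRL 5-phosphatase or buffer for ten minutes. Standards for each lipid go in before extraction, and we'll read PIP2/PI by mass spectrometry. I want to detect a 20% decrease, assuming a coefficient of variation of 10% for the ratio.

Poor extraction of PIP2 is the usual concern, but your standards correct for recovery. A power calculation on a ratio also assumes that treatment spares the reference, since replication can't remove bias. Irradiating one side of a mouse ear, for example, lowers deep pigment on the shaded "control" side and so overstates the tanning.

In cells, prolonged PIP5K knockdown can lower PI and mask PIP2 loss, forcing a move to noisier normalisers or acute inhibition. That requires some means of changing the amount of PI, and your tubes contain none. OCRL converts PI(4,5)P2 to PI4P and stops there, and nothing present makes or consumes PI.

Keep the ratio and plan on its precision. For 80% power, 16 × (0.10/0.20)² gives roughly four independent reactions per group.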